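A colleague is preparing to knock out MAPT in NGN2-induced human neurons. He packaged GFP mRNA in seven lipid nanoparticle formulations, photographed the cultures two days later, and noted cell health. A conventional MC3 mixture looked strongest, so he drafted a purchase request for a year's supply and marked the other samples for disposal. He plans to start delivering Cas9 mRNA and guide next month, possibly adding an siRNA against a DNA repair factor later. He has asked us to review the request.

The request should wait, and he should keep the other samples. His images establish delivery and flag toxicity, but they cannot identify the best editor. GFP is made from a single short RNA, whereas a knockout requires the long Cas9 RNA and a small guide to act in the same neuron. A formulation can be several times brighter than a rival and still edit substantially less. Correcting for saturation will not help, since a plateau cannot swap the order. Packaging, protection or release might explain such reversals, but the cause is unsettled and their frequency is unknown. Dimness is no recommendation in itself.

We recommend the following steps, of which the first two matter most.

1. Retain the dimmer candidates that the neurons tolerate, buying only small amounts. Keep the compositions varied, for example by including MC3 with an added cationic cholesterol derivative.
2. Reformulate every candidate with Cas9 mRNA and an identical, chemically modified MAPT guide at a 1:1 mass ratio. Apply 125 ng total RNA per 20,000 cells in 100 µL to at least three wells. Run a lower dose too, since saturation can conceal differences.
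3. Wait about two weeks before sequencing the locus. Indels can keep accumulating in neurons throughout that period.
4. Divide each candidate's mean indel fraction by that of MC3 at the same dose and harvest day, and read this ratio alongside viability.
5. Verify the leader using newly made particles and another differentiation, and only then submit the order. If its advantage falls within batch variation, favor the gentler or cheaper option.
6. Test again if siRNA is added. Include both a nontargeting siRNA control and particles holding only Cas9 mRNA and guide, all at equal total RNA. An siRNA can outperform the nontargeting control yet give less editing than leaving siRNA out.

He could omit the formulation comparison if these candidates had already been compared with equivalent editing cargo in this cell type.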